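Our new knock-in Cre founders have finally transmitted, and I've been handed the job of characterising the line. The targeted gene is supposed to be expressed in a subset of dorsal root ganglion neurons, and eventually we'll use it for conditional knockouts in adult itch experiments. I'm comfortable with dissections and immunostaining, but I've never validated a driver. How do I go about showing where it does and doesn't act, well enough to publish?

I'd cross the line to a sensitive reporter such as Ai14, then compare that with a reporter virus given to adults. The cross records everywhere Cre has ever acted, which best predicts where your knockout will occur, while the virus shows current activity. Many DRG genes are expressed more broadly during development, so the two may differ.

While breeding, sequence the insertion and both junctions, check Cre copy number by ddPCR, and backcross, keeping founder lines separate. Use heterozygotes and check whether the insertion reduces the gene's own expression.

Collect cervical, thoracic and lumbar DRGs from at least three adults per sex, plus Cre-negative reporter littermates. Combine RNAscope for your gene with tdTomato detection, using anti-RFP because the pretreatment weakens native fluorescence. Count a few hundred nucleated neurons per mouse, and report both the percentage of expressing cells labelled and the percentage of labelled cells expressing. Identify the subset with CGRP, IB4, NF200 and TH, plus probes for Mrgprd, Mrgpra3 and Nppb for the itch populations.

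To show where it doesn't act, survey spinal cord, brain, trigeminal, nodose and sympathetic ganglia, skin, gut, immune cells and major organs. Look hardest at dorsal horn neurons, keratinocytes and mast cells, which could confound an itch phenotype, and distinguish labelled cell bodies from incoming sensory fibres. Some reporters stay dark in particular cell types despite Cre activity. This may not affect Ai14, but for those key negatives, check that it labels the adult cells with an established driver acting at a similar stage.

For the adult comparison, give a Cre-dependent GFP in AAV-PHP.S intravenously, around 10^12 genomes per mouse, including Cre-negative controls. Transduction is incomplete, so interpret it alongside the RNAscope. If developmental labelling is much broader, you may need CreERT2 instead.

Finally, confirm loss of your actual floxed target in DRG with a probe against the deleted exon or an antibody, since Ai14 recombines more readily than most alleles. Test transmission through both sexes, and genotype for the deleted allele to catch germline recombination. Check baseline and evoked scratching in Cre-only mice too, as reviewers will want that control.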